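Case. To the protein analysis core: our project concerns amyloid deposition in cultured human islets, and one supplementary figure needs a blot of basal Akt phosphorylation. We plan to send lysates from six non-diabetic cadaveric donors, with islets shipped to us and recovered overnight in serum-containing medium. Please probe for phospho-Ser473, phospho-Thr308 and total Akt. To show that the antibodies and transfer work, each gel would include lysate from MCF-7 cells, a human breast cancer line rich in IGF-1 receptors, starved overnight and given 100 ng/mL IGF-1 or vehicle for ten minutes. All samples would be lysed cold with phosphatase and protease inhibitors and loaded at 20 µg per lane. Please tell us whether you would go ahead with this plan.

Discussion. Thank you for the details. We began with the control lysate, since IGF-1 should drive Akt phosphorylation in MCF-7 cells far above that in resting islets. A short exposure suited to that lane could leave your bands faint, but a longer exposure is routine, and saturating the control costs nothing when it only has to show that detection works. We also know that MCF-7 carries an activating PI3K mutation, so the vehicle lane may retain some signal after starvation. It need not be blank, and IGF-1 should still produce a clear increase at both sites.

Could the control succeed while the antibodies fail on islets for reasons of sequence? Both materials are human, and the two phosphorylation sites are well conserved among Akt isoforms, so that is unlikely. Thr308 is often the weaker signal, but the stimulated lane and total Akt will help distinguish low phosphorylation from a failed blot.

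The islets themselves sit in serum growth factors and release insulin, both of which can activate Akt. This would matter if you were claiming a ligand-free baseline or measuring a small response to added insulin. Here, basal means the state of cultured islets without an added stimulus, which is what your project concerns, and starving them would introduce another stress. Donor history and shipping will add variation, but overnight recovery and six donors are reasonable for a descriptive supplementary figure.

As for handling, cold lysis with phosphatase and protease inhibitors addresses the main risk of losing the signal. Amyloid may resist solubilization and remain in the pellet, but Akt is a soluble protein, and there is no good reason to expect a meaningful fraction to go with it. Twenty micrograms is a normal load, and total Akt provides the appropriate reference within each donor.

We see nothing here that is likely to compromise the figure, and the controls suit the limited job you have given them. Yes, we would confidently go ahead, so please send the lysates as described.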